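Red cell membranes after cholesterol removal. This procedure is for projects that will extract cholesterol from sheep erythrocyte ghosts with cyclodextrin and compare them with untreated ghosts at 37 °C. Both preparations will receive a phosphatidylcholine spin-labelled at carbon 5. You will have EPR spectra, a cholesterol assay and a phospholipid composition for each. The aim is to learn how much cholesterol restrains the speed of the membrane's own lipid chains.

The label's change in speed need not be the lipids'. In simulated fluid DPPC, 30 mol% cholesterol slows a carbon-5 label about twofold, but strongly orders the host segment with little change in its effective time. Results vary between labs, and the pattern isn't established for unsaturated lipids, other sterol fractions or real membranes, so check your preparation as follows.

1. Simulate labelled bilayers approximating both measured compositions at 37 °C, plus a cholesterol-free version. Numbers from DPPC cannot stand in for these. Make independent runs so that you can estimate errors.

2. Define the label's axis as the cross product of its two N–C bonds, and the host's as that of the two C–H bonds at carbon 5. The axes must match because the result depends on which you follow.

3. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ for each unit axis u, averaging over molecules and time origins. P2 is the second Legendre polynomial. Extend runs that haven't levelled off, since the fit needs the plateau.

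4. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Record the order S and the effective time wτ1 + (1 − w)τ2 separately, because a more restricted segment isn't necessarily slower.

5. Calculate the factor by which cholesterol changes each time, for label and host. This is the comparison that matters most. Don't convert with a fixed multiplier, as the gap between them can depend on sterol content.

6. Predict spectra, confirm that their shapes converge, and compare them with the ghosts' spectra. Broadening alone can't confirm slowing, because it also reflects order. To test the host's motion, first try comparing its C–H dynamics with NMR relaxation.

7. If the factors agree within small errors, state that the label tracks the host in that model, which is simpler than a ghost. If they differ beyond error, report the EPR change as label motion only.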